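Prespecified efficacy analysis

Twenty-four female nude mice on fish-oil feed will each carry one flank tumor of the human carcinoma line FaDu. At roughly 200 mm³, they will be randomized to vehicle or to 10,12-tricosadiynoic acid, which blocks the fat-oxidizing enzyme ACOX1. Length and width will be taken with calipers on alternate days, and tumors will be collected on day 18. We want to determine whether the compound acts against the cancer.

The natural first analysis is a comparison of growth curves, but alone it would score this compound as inactive. In established FaDu tumors in nude mice fed fish oil, it lowers the number of non-necrotic cancer cells in sections while caliper size shows no detectable change. We will therefore measure both.

Tumors will be fixed in 4% paraformaldehyde, embedded in paraffin and cut at 5 µm, with tears logged by group. After dewaxing, peroxidase blocking and heating in 10 mM citrate, pH 6.0, cancer cells will be labeled for pan-keratin (Dako M3515, 1:50) using a peroxidase-linked secondary antibody and fluorescent tyramide. Hoechst 33342 (1:1000) will mark nuclei.

An analyst unaware of allocation will scan whole sections at 20× and quantify non-necrotic, keratin-positive cells in QuPath. Drug and vehicle will be compared at day 18, with one value per mouse. These tumors tear easily, so any difference that follows tearing will prompt recutting.

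Because it remains uncertain how closely sections represent total cancer burden, we will report the result as cancer cells in sections, next to the growth curves.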